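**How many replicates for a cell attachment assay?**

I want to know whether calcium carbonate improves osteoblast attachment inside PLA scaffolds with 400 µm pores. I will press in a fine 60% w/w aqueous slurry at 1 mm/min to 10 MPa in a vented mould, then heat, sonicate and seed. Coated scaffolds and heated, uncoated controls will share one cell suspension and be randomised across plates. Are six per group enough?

**Best answer**

The usual concern is confounding by cell batch or plate, which your shared suspension and randomisation take care of.

Sample size also depends on how different the groups really are, and your treatment is delivered by gradually loading a slurry whose liquid can escape. Such a mixture can turn into a stiff cake before it arrives. Here, a 5 mm stroke leaves the vents five minutes to bleed off water, which is the likely, though unproven, reason that this setting gives scant coating. You would be comparing nearly bare PLA with bare PLA, and could dismiss carbonate however many replicates you ran.

Fix the delivery first. Infiltration depends on plunger speed even when particles fit easily through the pores. Drive at 100–200 mm/min directly to your target load, having checked on a spare that the peak stays below yield. After 45 minutes at 155 °C, washing and drying, look for a coating of about 6–8% of final mass, and cut one scaffold open to inspect the centre. Then run a small attachment pilot on scaffolds pressed at that speed, and use its scatter to decide whether six will do.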